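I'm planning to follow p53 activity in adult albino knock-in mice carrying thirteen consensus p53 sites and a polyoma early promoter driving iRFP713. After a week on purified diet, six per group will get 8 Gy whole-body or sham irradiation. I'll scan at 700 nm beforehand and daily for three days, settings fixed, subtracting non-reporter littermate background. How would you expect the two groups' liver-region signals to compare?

A dose of 8 Gy will cause plenty of double-strand breaks throughout the body, activating ATM and stabilising p53 within hours. The thing I'd pause over is the liver itself, because it is fairly radioresistant and shows little apoptosis compared with spleen, thymus or gut. Could it simply stay dark? That would require p53 to fail to drive transcription there, and irradiated liver does induce targets such as p21. Your reporter needs only transcriptional activation through consensus sites, and cells that survive can go on accumulating the protein, so the lack of apoptosis shouldn't hold the signal back.

Then there's timing. iRFP713 has to be made, fold and bind biliverdin, so fluorescence will lag p53 activation by hours. It is also fairly stable, which means daily scans should catch even a response that peaks early. A high signal on day three will partly reflect protein made earlier. The liver turns over haem and should supply adequate chromophore, and three days comes before the marrow failure this dose can cause.

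Optically, the liver absorbs a fair amount of light, but it is large and lies just under the abdominal wall, and the absorption applies to both groups. Albino skin helps, and a week on purified diet should clear most of the chlorophyll fluorescence from the gut. Each animal's prescan also lets you allow for differences in starting brightness.

So I'd expect the groups to start alike, with the shams staying near baseline and the irradiated mice becoming clearly brighter over the liver. The rise should be detectable by about 24 to 48 hours and still be evident on day three. I wouldn't put a number on the fold change, but comparing each mouse's change from baseline should show a higher liver-region signal after irradiation.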